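A covered site and a missing site can give the same signal. That connects two things I've been reading. In electron micrographs, some antibody fragments appear only on detached subunits of HIV's envelope protein, as though they had broken it apart. More probably, the subunits of the closed assembly shield one another's sites.

The other concerns xylan, a polysaccharide in oat cell walls. Even after an enzyme clips off obstructing sugars, certain layers scarcely stain with antibody. They stain strongly after alkali, so a second covering, probably acetyl groups, seems responsible.

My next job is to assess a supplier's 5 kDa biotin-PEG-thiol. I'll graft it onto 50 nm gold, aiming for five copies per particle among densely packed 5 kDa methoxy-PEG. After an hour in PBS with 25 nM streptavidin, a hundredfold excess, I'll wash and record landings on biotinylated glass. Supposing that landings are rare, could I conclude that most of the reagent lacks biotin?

I too would be inferring an amount from binding in a tightly packed structure, where covered sites go uncounted. The methoxy chains are my neighbouring subunits, and a quiet slide is my unstained oat layer. I'd underestimate the biotin and blame the supplier. But I have no equivalent of the alkali wash, since stripping the coat would take the tethers too.

The size of the effect is something I couldn't get from those examples. For equal-length PEG on this gold, the inferred association constant is around 10²–10³ M⁻¹s⁻¹, probably because the ends are submerged among other chains. My incubation would fill under a tenth of the sites and leave most particles empty, even with flawless reagent.

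I'll therefore graft the same lot among 3 kDa chains, load at 25, 250 and 2,500 nM, and measure initial landing rates at equal particle concentrations, less a blocked control. Only if the plateau falls well below that of a trusted lot, prepared identically, will I question the reagent.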